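A protein chemist would naturally assume that droplets of condensed protein will redissolve as easily tomorrow as today. Yet some that disperse in arginine when young resist it later, possibly because their molecules rearrange. A preparation that looks finished can go on changing, so its age affects the result.

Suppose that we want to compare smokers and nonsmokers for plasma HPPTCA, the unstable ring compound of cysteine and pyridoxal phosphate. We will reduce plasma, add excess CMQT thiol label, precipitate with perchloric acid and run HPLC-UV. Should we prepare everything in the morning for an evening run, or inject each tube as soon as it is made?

Here too, age may matter, since analyte and reagent remain together, and starting material can keep becoming product. But whereas the protein chemist wants the early form, our detector measures the later one. Leftover CMQT labels HPPTCA slowly after acidification, probably because acid opens the ring and frees its sulfur. Immediate injection would show little or none in either group, although cysteine would look normal.

Choose the morning preparation. The HPPTCA peak happens to need about five hours at room temperature, and then holds for at least 48 hours. Give samples and calibrators those five hours in acid, without chilling, neutralizing or removing CMQT, then centrifuge and inject.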